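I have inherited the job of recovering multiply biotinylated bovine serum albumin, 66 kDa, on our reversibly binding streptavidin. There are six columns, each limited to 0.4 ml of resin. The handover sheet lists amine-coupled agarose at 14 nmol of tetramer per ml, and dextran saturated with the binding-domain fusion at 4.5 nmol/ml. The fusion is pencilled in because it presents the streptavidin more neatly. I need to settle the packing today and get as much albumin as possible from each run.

I must multiply each resin's ligand density by the albumins bound per ligand before choosing. Provisionally, I expect one per amine-coupled tetramer and one and a half per oriented tetramer. That makes 14 nmol/ml for the agarose and about 6.8 for the dextran, or roughly 0.37 and 0.18 mg per column. Neater presentation cannot repay a threefold shortage of ligand, and I cannot enlarge the beds, so I will pack agarose. The per-tetramer figures are lightly supported, so I will overload one column and calculate binding from input minus flow-through and washes.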